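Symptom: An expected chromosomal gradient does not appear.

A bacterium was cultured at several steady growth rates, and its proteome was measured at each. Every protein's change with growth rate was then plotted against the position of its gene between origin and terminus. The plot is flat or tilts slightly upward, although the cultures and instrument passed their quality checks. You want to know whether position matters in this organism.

Slopes measured in one study carry that study's errors and choice of media. Many change sign elsewhere, and a weak genome-wide gradient can vanish or flip, so this plot cannot settle the question.

The main remedy is more independent data. Obtain every wild-type, steady-state dataset for the species whose growth rates differ at least twofold, aiming for dozens of conditions altogether. Put them on common gene identifiers and express abundances as copy fractions. Regress ln(fraction) on growth rate one dataset at a time, because a pooled fit can mistake laboratory offsets for growth effects. For genes present in most datasets, combine the slopes k and standard errors SE as Σ(k/SE²)/Σ(1/SE²). Make sure no small dataset dominates through accidentally tiny errors.

Replot, showing each dataset's trend alongside. Then recompute the combined slopes from about 100 random selections of conditions at each of several sizes, and graph their correlation with position against size. If the curve has not leveled off, you are probably still underestimating the relationship.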